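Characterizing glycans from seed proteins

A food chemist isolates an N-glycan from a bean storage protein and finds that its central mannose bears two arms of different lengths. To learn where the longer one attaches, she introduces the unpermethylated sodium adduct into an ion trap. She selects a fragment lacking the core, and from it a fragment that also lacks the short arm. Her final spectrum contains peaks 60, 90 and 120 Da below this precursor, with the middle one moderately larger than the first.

A hurried report would place the long arm at position 3, or declare two isomers, although a single glycan with a longer 6-arm explains the spectrum. The error lies in treating a linkage as having one fixed signature. A sodiated, 1→6-linked reducing hexose ordinarily shows the three losses in proportions near 5:3.5:1. When it has just been formed by loss of the 3-arm from a 3,6-branch, the proportions are nearer 4:6:1.

The analyst must therefore choose her reference according to the last cleavage. For 1→6, the 90 Da intensity divided by the 60 Da intensity should be about 1.5 after arm removal and about 0.7 after core removal. Evidence for 1→3 requires a 90 Da peak at least fivefold above each of its companions.

To test her reading, she starts again with the whole glycan and removes the short arm before the core. If the 60 Da loss regains the lead in the expected proportions, the 6-arm assignment is supported, though a minor isomer remains possible. Because the evidence for these values is narrow, she should also run a known glycan both ways on her instrument.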